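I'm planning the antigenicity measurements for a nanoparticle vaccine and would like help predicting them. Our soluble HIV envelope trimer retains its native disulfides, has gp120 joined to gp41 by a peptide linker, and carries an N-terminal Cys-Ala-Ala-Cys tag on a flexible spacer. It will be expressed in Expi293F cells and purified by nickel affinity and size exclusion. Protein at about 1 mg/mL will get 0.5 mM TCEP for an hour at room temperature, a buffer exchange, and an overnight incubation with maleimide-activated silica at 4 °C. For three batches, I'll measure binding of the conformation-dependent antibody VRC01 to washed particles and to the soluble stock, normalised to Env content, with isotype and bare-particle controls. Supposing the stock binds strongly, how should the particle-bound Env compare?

TCEP reduces exposed disulfides, such as the small loop in your flexible tag, much faster than those packed inside a folded protein. Losing VRC01 binding would require substantial reduction of gp120's structural disulfides, which is unlikely with 0.5 mM for an hour at room temperature without denaturant. An occasional exposed bond may open, but the peptide linker keeps gp120 attached to gp41, and TCEP is removed before the long incubation. Coupling should occur mainly through the tag, leaving the CD4-binding site folded and available.

Expect strong VRC01 binding to all three particle batches, broadly comparable to the stock per unit of Env, with isotype and bare-particle controls near background.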